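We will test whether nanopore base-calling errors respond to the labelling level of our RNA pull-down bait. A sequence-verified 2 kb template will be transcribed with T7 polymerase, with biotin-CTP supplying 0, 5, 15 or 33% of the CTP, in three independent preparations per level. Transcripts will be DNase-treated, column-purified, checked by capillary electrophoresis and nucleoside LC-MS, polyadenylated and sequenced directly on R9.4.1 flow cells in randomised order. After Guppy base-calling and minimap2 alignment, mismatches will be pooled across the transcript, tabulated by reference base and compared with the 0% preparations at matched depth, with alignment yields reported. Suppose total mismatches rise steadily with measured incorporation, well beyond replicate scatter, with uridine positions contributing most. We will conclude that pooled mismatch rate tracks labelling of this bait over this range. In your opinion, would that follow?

Biotin enters the transcript on cytidine, so an excess of errors at uridine needs explaining. An R9.4.1 pore senses roughly five nucleotides at once, and a bulky adduct can also disturb movement through the motor protein. The base-caller can therefore misassign neighbours of a labelled cytidine. Which reference base collects most errors depends on sequence composition and the model's biases. Uridine predominance is compatible with cytidine labelling, and pooling across the transcript captures these displaced errors.

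Further upstream, T7 polymerase may incorporate biotin-CTP less readily than CTP, but the comparison uses incorporation measured by LC-MS. Free nucleotide could inflate that measurement, although column purification should remove most of it. Truncation or degradation would appear on capillary electrophoresis. The analogue might also cause some real transcription errors, but these are probably rare beside nanopore miscalls, and would still be mismatches associated with labelling.

The most substantial loss comes between the purified RNA and the aligned reads. Heavily labelled molecules may stall in the pore, fail quality filtering or fail to align, so LC-MS could describe a more heavily labelled population than the one scored. Some errors will also become deletions or clipped ends and escape the mismatch count. These losses would most plausibly flatten the response, and are unlikely to manufacture a steady rise. Reported alignment yields expose part of this selection. Meanwhile, the unlabelled preparations establish the background for the same sequence, and independent preparations run in random order make flow-cell variation an unconvincing explanation.

The conclusion would follow, with high confidence, and the work should go ahead as planned. It claims only that pooled mismatch rate tracks labelling for this bait over the tested range, which does not require errors to fall on the modified base or every molecule to be read. The risk that the uridine pattern undermines that reading is low.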